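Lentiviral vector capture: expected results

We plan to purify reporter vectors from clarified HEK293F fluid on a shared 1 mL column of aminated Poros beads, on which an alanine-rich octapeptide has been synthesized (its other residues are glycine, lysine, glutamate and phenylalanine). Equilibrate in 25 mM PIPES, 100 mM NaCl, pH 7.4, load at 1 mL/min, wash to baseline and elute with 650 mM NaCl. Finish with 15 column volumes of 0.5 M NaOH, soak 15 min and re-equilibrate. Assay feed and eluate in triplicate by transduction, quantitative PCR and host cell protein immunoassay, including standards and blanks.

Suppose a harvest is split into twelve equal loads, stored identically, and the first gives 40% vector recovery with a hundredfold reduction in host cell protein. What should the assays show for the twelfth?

The ligand is a peptide, and it meets 0.5 M NaOH after every run. At 1 mL/min, the wash and soak total about 30 min, so the twelfth load follows eleven cleanings, or about 5.5 hours in alkali. That exposure would damage many protein ligands, which raises the question of whether this column will lose capacity.

The composition argues against it. Protein ligands fail in alkali largely through deamidation of asparagine and, more slowly, glutamine, along with loss of their folded structure. Cysteine, serine and threonine offer other routes to damage. This peptide contains none of those residues and has no tertiary fold to lose. Alanine, glycine, lysine, glutamate and phenylalanine have side chains that tolerate base well. Synthesis on aminated beads anchors the chain through an amide bond, which is far more resistant than an ester, and the Poros matrix is designed for caustic cleaning.

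That leaves backbone hydrolysis and racemization, both slow at room temperature. A few hours should affect only a small fraction of the ligand, and a change of that size would be hard to see against roughly 20% scatter in a transduction assay. Meanwhile, the cleaning strips residual protein, DNA and vector, limiting fouling and carryover. There is no reason to soften it for a twelve-run series.

The twelfth run should therefore look much like the first. Transduction should show about 40% recovery relative to that run's feed, with values of roughly 30–50% consistent with normal variation. Quantitative PCR should give a genome recovery similar to its first-run value, though this need not equal the functional recovery. The immunoassay should again show about a hundredfold reduction in host cell protein, with standards in range and blanks at background.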